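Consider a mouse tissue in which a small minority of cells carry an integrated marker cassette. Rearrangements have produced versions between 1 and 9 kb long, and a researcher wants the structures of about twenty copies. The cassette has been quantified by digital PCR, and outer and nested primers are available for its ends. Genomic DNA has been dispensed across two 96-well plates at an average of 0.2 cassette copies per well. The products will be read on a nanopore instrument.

The choice of protocol depends on what shares a reaction. When dozens of rare templates of different lengths occupy one tube, they draw on the same reagents, and their reads must later be told apart. That case calls for brief pre-amplification, molecular tagging, and four rounds of ten cycles, with bead purification and a one-third transfer between rounds. Long products survive such a schedule much better than compounded guesses about efficiency suggest.

Here the loading is 0.2 copies per well. By the Poisson distribution, the occupied fraction is 1 − e^(−0.2), or about 18%, and about nine in ten occupied wells contain exactly one copy. A solitary 9 kb template has no shorter version to compete with, and its well already identifies it. Conventional nested PCR is therefore appropriate.

First, add long-range polymerase mix and outer primers to the wells, and set up several controls without template. Run about thirty cycles, using the manufacturer's extension time for 9 kb.

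Second, transfer a small aliquot from each well into mix containing the nested primers, and run about thirty more cycles. Do this away from the area where genomic DNA is handled, because stray product can make an empty well appear positive.

Third, examine the products on a gel. Most wells should be blank, and positive wells should usually show one band. Set aside wells with several bands, and investigate any positive control well that received no template.

Fourth, purify each accepted product and give it a sample barcode. Pool equal molar amounts, using fmol ≈ 1,515 × ng / length in bp, and prepare the ligation library.

Finally, build one consensus per well, rejecting wells with clearly mixed sequences. Add another plate if too few copies are recovered. Long templates are more often broken or missed even when amplified alone, so the collection may somewhat understate their frequency.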